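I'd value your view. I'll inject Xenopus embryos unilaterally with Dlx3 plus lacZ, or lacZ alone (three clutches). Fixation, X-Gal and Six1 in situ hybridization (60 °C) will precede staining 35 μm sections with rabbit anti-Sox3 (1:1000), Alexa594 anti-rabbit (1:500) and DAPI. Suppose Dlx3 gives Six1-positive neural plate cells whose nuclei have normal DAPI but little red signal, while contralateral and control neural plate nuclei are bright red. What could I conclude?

Your reading depends on weak red fluorescence meaning little Sox3, so I would first consider whether the coloured deposits could hide it. The X-Gal product and the usual purple in situ precipitate both absorb light at Alexa594 wavelengths, which can matter in a 35 μm section. Bright nuclei in comparably blue lacZ-only cells answer the X-Gal concern. The Six1 precipitate is not covered by that control, but it is mainly cytoplasmic and absorbs broadly. Although it can dim red more than blue, a deposit dense enough to nearly abolish a bright nuclear signal should also noticeably shadow DAPI. Normal, unsaturated DAPI in those same nuclei makes masking an unlikely main explanation.

Hybridization at 60 °C could also damage the epitope, but the contralateral neural plate has had exactly the same treatment and stains brightly. There is little reason for that damage to be confined to Dlx3-injected cells.

Nonspecific binding of the secondary antibody fits poorly too. It would tend to add diffuse background, whereas you have nuclear staining in the expected tissue that disappears selectively with Dlx3. A section without primary antibody would document the background, but is unlikely to change the interpretation.

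You could reasonably conclude that Dlx3 overexpression produces ectopic Six1 expression in the neural plate and that those same cells have reduced Sox3 protein, consistent with a shift from neural towards preplacodal or non-neural identity. If the affected cells carry the lacZ label, that fits an action within the injected cells. I would describe Sox3 as reduced without quoting a fold change, because some attenuation by the stain is possible. The result would not show that Dlx3 regulates either gene directly, that the cells go on to form placodes, or that endogenous Dlx3 is required to set this boundary.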